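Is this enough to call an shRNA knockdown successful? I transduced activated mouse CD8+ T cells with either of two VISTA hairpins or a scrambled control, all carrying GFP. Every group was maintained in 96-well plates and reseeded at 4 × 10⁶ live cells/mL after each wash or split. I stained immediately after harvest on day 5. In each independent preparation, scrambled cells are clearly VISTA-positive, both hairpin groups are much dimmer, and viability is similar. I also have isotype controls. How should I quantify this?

**Best answer:** Yes, this supports knockdown, and the standard comparison with scrambled cells is appropriate.

VISTA staining can mislead when mouse CD8+ blasts are reseeded below about 3 × 10⁶/mL, because the surface protein then disappears within a day regardless of any hairpin. Your groups all went back in at 4 × 10⁶/mL and were stained straight from the plate. The exact cutoff is based on a single laboratory's experience, but your positive scrambled cells confirm that your conditions preserved expression. You can analyze the files you have.

1. Check compensation, especially spillover from GFP into the VISTA channel. Compare samples stained together and acquired with the same settings.

2. Gate on live, single, CD8+ cells and then on GFP-positive cells. Use a comparable GFP range across groups so that differences in vector expression do not distort the comparison.

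3. Record the median VISTA fluorescence for each sample and subtract the median of its isotype control.

4. Calculate percent knockdown as 100 × (1 − corrected hairpin median ÷ corrected scrambled median). Always use the scrambled sample from the same preparation.

5. Inspect the histograms. If a hairpin leaves separate bright and dim populations, also report the percentage of positive cells, since a median hides that pattern.

6. Look at any GFP-negative cells in the same wells. They should stain similarly across groups, which provides an internal check that the reduction follows the construct.

7. Average technical replicates within each preparation. Then plot the independent preparations and give the mean knockdown and its confidence interval for each hairpin.

Agreement between two hairpins makes an off-target explanation less likely. Describe the result as a reduction in surface VISTA, include your culture conditions in the methods, and move on to your functional experiments with the same protocol.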